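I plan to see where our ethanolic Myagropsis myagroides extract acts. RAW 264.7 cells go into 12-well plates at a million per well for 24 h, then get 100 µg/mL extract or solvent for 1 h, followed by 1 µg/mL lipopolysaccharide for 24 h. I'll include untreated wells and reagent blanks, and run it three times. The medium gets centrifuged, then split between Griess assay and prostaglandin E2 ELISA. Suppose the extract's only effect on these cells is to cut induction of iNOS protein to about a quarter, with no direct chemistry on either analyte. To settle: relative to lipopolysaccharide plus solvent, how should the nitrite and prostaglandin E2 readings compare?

My first thought is that 100 µg/mL of a seaweed extract could kill some macrophages, lowering both readings simply by leaving fewer producers. But explaining a fourfold fall would take the loss of most of the cells, and killing is excluded if reduced iNOS induction is the only effect. Cell loss would also tend to pull both analytes down together.

Next I follow the two pathways. Nitrite accumulates from the nitric oxide made by iNOS, so with adequate arginine it should roughly track the amount of enzyme over the 24 hours. Prostaglandin E2 comes from arachidonic acid through COX-2 and prostaglandin E synthase, which lipopolysaccharide induces in parallel with iNOS. Could less nitric oxide change it indirectly? Nitric oxide can modulate COX-2 activity and expression in either direction, but prostaglandin synthesis does not require it, and a quarter of the iNOS remains. I would allow a modest shift, but nothing like a matching fourfold drop.

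Relative to lipopolysaccharide plus solvent, I therefore expect nitrite to fall to roughly a quarter after subtracting the blanks and the untreated baseline, or somewhat more than a quarter in the raw readings. Prostaglandin E2 should stay near 100%, well above the untreated wells. That split would point to an action on the iNOS arm rather than a general shutdown of the lipopolysaccharide response.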